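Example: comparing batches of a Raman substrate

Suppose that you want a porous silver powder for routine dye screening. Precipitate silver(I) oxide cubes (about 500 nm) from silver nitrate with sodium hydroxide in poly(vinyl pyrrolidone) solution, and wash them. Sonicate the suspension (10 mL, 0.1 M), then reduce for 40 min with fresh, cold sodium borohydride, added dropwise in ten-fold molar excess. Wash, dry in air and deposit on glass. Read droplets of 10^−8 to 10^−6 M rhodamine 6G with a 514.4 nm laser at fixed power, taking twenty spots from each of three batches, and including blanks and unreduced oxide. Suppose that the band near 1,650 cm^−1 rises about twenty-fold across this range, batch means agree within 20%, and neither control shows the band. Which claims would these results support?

Consider what a rhodamine molecule meets when its droplet lands. The borohydride, which could have reduced it, has been washed away, and a ten-fold excess over 40 minutes should have converted the oxide to porous metal. Residual polymer or a little tarnish from air drying may block some sites, but the clear signal shows that enough remain accessible. Over seconds to minutes, the dye diffuses into the pores and adsorbs, where the silver quenches its fluorescence and enhances its scattering.

While it waits, evaporation may concentrate it, and later arrivals may find the best junctions occupied. Your twenty-fold rise over a hundred-fold concentration range is consistent with some filling of those sites. Complete saturation would have flattened the response, so this affects the calibration shape without undermining detection.

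Once the laser comes on, the molecule is excited close to its absorption maximum. It gains resonance enhancement but could also bleach or char. For damage to mislead you, the 1,650 cm^−1 feature would have to come from debris, or losses would have to differ greatly between samples. Carbon gives broad bands nearer 1,350 and 1,580 cm^−1, whereas yours is a characteristic rhodamine band that follows concentration, is absent from blanks and repeats across batches. The molecules you are measuring are therefore very likely intact dye.

You can claim that reduction yields a working surface-enhanced Raman substrate, whereas the oxide gives no detectable signal, that it detects rhodamine 6G over 10^−8 to 10^−6 M with a rising, sublinear response, and that three batches agree within 20% under these conditions. That supports routine screening and semi-quantitative use against a calibration curve. The sensitivity includes rhodamine's resonance at 514.4 nm, so other dyes need their own calibration, and these measurements do not establish an enhancement factor or shelf life.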